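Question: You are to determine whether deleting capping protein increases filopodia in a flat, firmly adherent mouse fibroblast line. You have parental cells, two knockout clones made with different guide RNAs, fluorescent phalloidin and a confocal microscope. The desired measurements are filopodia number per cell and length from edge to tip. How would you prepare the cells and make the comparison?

Model answer: Off-target editing is the familiar concern, but clones made with different guides are unlikely to share the same accident.

The open choice is the background against which the response will be measured. A background picked for easy handling may resist the very change being sought, so that a real effect is recorded as none.

For fibroblasts, the convenient choice is a coating on which they spread well. Such spreading probably tensions the membrane enough to stop thin protrusions, and would lead us to underestimate what the deletion can do.

Fibronectin alone therefore risks a false negative. The knockouts develop excess stress fibers and focal adhesions there, whereas numerous filopodia appear on less adhesive surfaces. I would test uncoated glass and poly-L-lysine (initially 0.01% for 30 minutes, rinsed with water), with fibronectin at 20 µg/mL for one hour as the adhesive comparison.

All three lines would go sparsely onto each surface in identical serum. Once all had attached and parental spreading had levelled off, I would fix gently, stain, and measure projected stacks, using movies of companion cultures to exclude retraction fibers. My answer would rest on how the difference between knockout and parental cells changes from surface to surface.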